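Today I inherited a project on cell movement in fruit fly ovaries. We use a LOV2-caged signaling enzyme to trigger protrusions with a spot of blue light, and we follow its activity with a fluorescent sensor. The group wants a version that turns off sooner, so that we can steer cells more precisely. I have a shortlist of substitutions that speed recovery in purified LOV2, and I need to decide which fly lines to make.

I should expect these substitutions to raise dark activity, since changing recovery often damages the cage too. I will build several and compare each with the parent, lit and unlit, at matched expression and temperature. Leaky or unresponsive versions go first. For survivors, I will fit the activity decay after light-off and report the mutant-to-parent rate ratio, provided the sensor is fast enough. The gain may be far smaller than in purified LOV2. The evidence comes mainly from one recombinase and other reports are mixed, so I must check this in our cells.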